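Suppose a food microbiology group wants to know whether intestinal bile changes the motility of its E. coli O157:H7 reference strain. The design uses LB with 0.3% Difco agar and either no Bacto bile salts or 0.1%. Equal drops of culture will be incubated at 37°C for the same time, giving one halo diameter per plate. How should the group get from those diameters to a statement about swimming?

Start with how a halo forms. Cells multiply, swim through a gel and follow chemical gradients. The diameter therefore depends on both the cells and the material around them.

Call the mean control diameter C and the mean bile diameter B. Reading B − C as a motility effect requires the other influences to stay constant. Yet 0.1% bile salts can soften this very medium and widen its halos. The added width might come from lower resistance, a wetter surface or different swimming, and one subtraction cannot separate three contributions. The procedure follows from this.

1. Measure the gel without cells. Bring uninoculated plates of both recipes to 37°C, and record how far identical small beads sink in a fixed time. Equal depths justify equal agar.
2. If bile increases the depth, try to restore firmness by raising the agar above 3 g/L in the bile medium until the depths coincide. The criterion must be independent of the halo, because adjusting until diameters agree sets the answer to zero by construction.
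3. Run all three media together, and call the mean diameter on matched bile plates M. Then B − C = (B − M) + (M − C). The first term is the spread removed by adding agar, and the second is the spread associated with bile at equal firmness.
4. Examine the second term. If B exceeds C but M is about equal to C across replicates, softening is probably responsible. If M still exceeds C, the remainder needs another explanation, which need not be swimming.
5. Measure the cells without the gel. Compare growth rates, and film broth cultures with and without bile for speed and motile fraction. Exposure continues during filming, although chemotaxis goes unmeasured.

The group should therefore begin with the beads, and report any excess diameter as unexplained extra spreading unless step 5 supports altered motility.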